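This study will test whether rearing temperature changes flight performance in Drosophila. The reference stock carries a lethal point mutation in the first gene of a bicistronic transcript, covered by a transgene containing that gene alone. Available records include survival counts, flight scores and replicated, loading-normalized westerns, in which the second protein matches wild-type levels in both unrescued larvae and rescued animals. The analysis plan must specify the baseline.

The single-gene rescue will serve as the baseline. A construct carrying both genes would be needed if the mutation also depleted the other product of the shared message, which can leave rescued flies viable but impaired. Here the westerns show that this allele spares the second protein, so there is no deficit to replace.

We will score all emerging adults before any exclusions and confirm rescue against background-matched wild type at the standard temperature. We will then estimate differences in mean flight score between temperatures, with confidence intervals, treating independently reared vials as replicates.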